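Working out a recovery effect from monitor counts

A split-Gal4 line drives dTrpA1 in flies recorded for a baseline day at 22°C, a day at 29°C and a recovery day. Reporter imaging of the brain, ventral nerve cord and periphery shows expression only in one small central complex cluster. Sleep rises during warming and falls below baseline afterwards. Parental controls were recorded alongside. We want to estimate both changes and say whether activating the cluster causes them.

Sleep in each phase reflects every cell the driver activates. Thus, measured change = background change + brain contribution + cord contribution, allowing for interactions. When a driver labels both tissues, different cells can dominate each phase, and tsh-Gal80 is needed to separate them.

Here only the brain cluster is labelled, so the cord term drops out. Controls estimate the background, leaving effect = (experimental sleep − its baseline) − (control sleep − its baseline). Calculate this for each phase as usual and attribute both effects to activating the cluster. The later decrease is consistent with homeostasis, without proving it.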